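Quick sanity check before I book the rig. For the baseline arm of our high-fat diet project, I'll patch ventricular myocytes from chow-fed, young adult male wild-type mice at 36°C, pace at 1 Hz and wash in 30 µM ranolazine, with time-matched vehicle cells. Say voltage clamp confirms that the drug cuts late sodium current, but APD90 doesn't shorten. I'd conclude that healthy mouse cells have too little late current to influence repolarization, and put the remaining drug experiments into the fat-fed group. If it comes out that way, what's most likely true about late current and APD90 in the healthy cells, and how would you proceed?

The natural reading is that late sodium current is small in healthy myocytes, and that large potassium currents repolarize mouse cells too quickly for it to matter. But could it contribute appreciably while ranolazine leaves APD90 unchanged?

Mouse APD90 falls in a slow tail at negative voltages, where net current is small. A modest inward sodium current, alongside sodium calcium exchange, can have real leverage there. Removing it should shorten the tail unless the drug also removes outward current, and at 30 µM ranolazine is not selective.

Its familiar opposing action is IKr block, which I can mostly dismiss because IKr contributes little in adult mouse ventricle. That doesn't establish selectivity in mice, though. Their repolarization depends on transient outward, slowly inactivating and steady state potassium currents, and modest inhibition of the slower components could cancel the shortening. I'm unsure which channel would be responsible, but confirming late current block under conditions that isolate sodium current would reveal none of this.

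Other explanations look weaker. Time-matched vehicle cells cover drift, the voltage clamp result argues against ineffective drug, and 36°C avoids cooling artifacts. Pacing at 1 Hz is slow for a mouse, but slow rates generally favor late current, so that is unlikely to hide its role.

I think it more likely than not that late current does lengthen APD90 in these healthy cells, with ranolazine masking the shortening through potassium channel block. I would keep the chow-fed drug arm and add one comparison, washing in about 1 to 2 µM tetrodotoxin under the same conditions and confirming comparable late current suppression with a consistently triggered action potential. Shortening with tetrodotoxin but not ranolazine would support masking. Only if both leave APD90 unchanged would I call the contribution small and move the remaining experiments to the fat-fed group.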